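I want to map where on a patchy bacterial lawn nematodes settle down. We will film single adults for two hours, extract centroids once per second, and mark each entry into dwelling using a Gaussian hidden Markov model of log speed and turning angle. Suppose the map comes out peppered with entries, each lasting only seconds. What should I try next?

Look first at what the fit isn't allowed to change, which here is the shape of each state's scatter. An error in a prescribed shape resurfaces in whatever is being estimated. Neutron studies of oil and water mixtures offer an example: treating the boundary as one blurred step can exaggerate its area, probably because bulky soap molecules add a layer that the model omits.

Your model omits outliers, which taking logarithms doesn't remove. A Gaussian treats a frame far from both states as overwhelming evidence for one of them, so it switches there and back. Your map would show settling sites where no worm settled.

Try Student's t emissions with five degrees of freedom, which limit what any frame can prove. Iterate with covariance pooled across states and switching fixed near 1/86,400 per frame, and release both for one final pass.

Drop turning angle too, since it is noisy at low speed and mostly reports reversals. Flag a reversal when successive velocities have a negative dot product, and keep acceleration, whose correlation with speed helps identify dwelling. Then shuffle the frames and refit. Switching should largely vanish before you trust the map.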